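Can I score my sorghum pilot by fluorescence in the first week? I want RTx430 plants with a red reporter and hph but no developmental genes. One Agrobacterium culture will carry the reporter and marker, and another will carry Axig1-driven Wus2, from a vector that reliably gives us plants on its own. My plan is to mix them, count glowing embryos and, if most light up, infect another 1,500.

That score could approve a mixture that yields no reporter plants at all. Early fluorescence shows only delivery, and your vector's solo record doesn't show that it can support cells that received only the reporter. An Axig1:Wus2 vector can fail in that helper role in RTx430, although the evidence is limited. Too little WUS reaching neighbouring cells is one possible reason, but the cause is unsettled.

Get pGL190, in which PLTP drives both Wus2 and Bbm. It works as a helper. Split one embryo batch between it and your vector, each mixed with the same reporter culture, and run each culture alone as a control.

1. Use thymidine-auxotrophic LBA4404 with an accessory virulence plasmid. Bring each culture to OD550 0.7 with 200 µM acetosyringone and 0.005% Silwet, then mix nine parts reporter to one part helper.
2. Infect 1.5–2 mm immature embryos for five minutes. Co-cultivate for seven days in the dark at 24°C, then rest them for seven.
3. Mature on 20 mg/L hygromycin and root without selection.
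4. Run PCR for the reporter, hph and the helper's morphogenes, using Bbm where the vector carries it. Discard escapes and carriers. Roughly a third to a half of reporter-positive plants will be carriers.
5. Tell apart plants from the same embryo by adaptor-ligation PCR, with wild-type DNA to show background bands. Plant counts can overstate events more than twofold.

Your score is independent, morphogene-free reporter events per 100 embryos. Expect about 10–12 with pGL190, but batches vary, so plan from your own figure.

If both helpers fail, look at delivery, selection, the embryos and the construct before blaming a promoter. If yours equals pGL190, keep it. If only pGL190 works, switch before infecting the 1,500.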